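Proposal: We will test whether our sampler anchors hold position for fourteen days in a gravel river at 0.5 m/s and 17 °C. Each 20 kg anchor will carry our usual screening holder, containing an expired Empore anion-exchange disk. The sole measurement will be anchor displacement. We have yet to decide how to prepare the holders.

Review: This leaves a delicate material in service for a long time, which can cost a result if it must be recovered whole. Bare disks in such flow can begin losing integrity after about a week, for reasons unknown, and become difficult to process. Herbicide work therefore limits them to one to four days, and must allow for even covered disks reaching half of equilibrium in six.

Your disks may well deteriorate, but none will be analysed, and their condition cannot decide whether a 20 kg anchor shifts. Load the holders bare, just as for ordinary screening, survey the anchors on placement and on day fourteen, and discard the disks.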